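Blaming the silenced gene can be premature when jellyfish embryo cells reorient around a graft of knockdown tissue. A badly seated graft can turn its neighbours regardless, probably through strain or altered adhesion. Control grafts and confirmation without surgery separate the explanations. In general, introducing material has consequences beyond the property under test.

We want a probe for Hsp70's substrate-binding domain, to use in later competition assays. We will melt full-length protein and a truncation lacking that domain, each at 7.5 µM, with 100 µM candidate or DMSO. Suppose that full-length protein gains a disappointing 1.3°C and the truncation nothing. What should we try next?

Here too, something added is judged against nothing added, so its generic effects look specific.

| Embryo | Melting scan |
|---|---|
| Gene's effect | Binding at one site |
| Graft's disturbance | Weak sticking, probably hydrophobic |
| Control graft | Detergent |
| Test without surgery | Independent binding assay |

More replicates could merely increase our confidence in a useless probe. A detergent can also produce a 1–2°C shift that depends on one domain, so the pattern establishes no site.

Next, run 100 µM CHAPS on both constructs with matched DMSO. Experience differs among laboratories, so check how far it moves each melting point, and whether up or down. Unlike a control graft, CHAPS differs from the treatment in many ways, so a match only leaves the question open. Adopt the probe only if surface plasmon resonance shows saturation with plausible stoichiometry.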